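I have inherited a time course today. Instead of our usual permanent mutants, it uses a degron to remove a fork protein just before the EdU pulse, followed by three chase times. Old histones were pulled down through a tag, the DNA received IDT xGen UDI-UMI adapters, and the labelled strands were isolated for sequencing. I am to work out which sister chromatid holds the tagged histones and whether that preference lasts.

The degron and tag leave the SCAR-seq library chemistry unchanged, and those adapters reportedly give reads complementary to nascent DNA. If I trusted generic Y-adapter geometry, I would get the right kinetics on the wrong sister. I will therefore use (R − F)/(R + F), with R and F the reverse and forward read 1 signals, after checking that nothing upstream flips them.

I know of no demonstrated mechanism for the inversion, so I want identically processed MCM2-2A H4K20me2 libraries too. They must come out leading-biased before I label any time point.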